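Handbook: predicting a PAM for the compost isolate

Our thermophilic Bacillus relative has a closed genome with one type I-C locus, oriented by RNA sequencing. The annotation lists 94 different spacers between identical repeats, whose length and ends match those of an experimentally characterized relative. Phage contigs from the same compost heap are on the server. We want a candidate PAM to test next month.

A hasty result would count short local alignments as complete targets and read flanks from the wrong positions. That is the main risk here.

In arrays with few spacers, degenerate copies can shorten the called repeat, leaving a shared block on every spacer that must be moved back. This locus has dozens of intact, full-length repeats, so use its spacers as annotated.

1. Search the phage contigs with any CRISPR arrays masked, because matches to arrays contribute repeats as flanks.
2. Extend every alignment across the entire spacer, and only then apply the mismatch limit. Local aligners drop mismatched ends, which flatters the match and shifts its coordinates.
3. Take ten bases from each side on the strand matching the spacer, so that all sites face the same way.
4. Collapse duplicate targets, since an abundant phage would otherwise dominate.
5. Draw both logos. Expect a motif touching the 5′ end, as this is a type I system, and require support from several spacers.
6. Test the candidate by interference, because sequence matches alone do not establish function.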